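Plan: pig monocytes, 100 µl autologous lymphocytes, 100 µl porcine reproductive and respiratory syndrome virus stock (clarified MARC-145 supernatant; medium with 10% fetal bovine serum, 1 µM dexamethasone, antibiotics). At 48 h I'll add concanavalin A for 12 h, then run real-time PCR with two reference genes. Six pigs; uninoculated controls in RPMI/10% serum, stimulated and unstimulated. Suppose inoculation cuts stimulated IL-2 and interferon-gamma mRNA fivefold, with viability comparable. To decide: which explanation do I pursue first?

Let's start with what this comparison relies on. Comparing inoculated cells with medium controls works when the stock is effectively virus alone, because it is purified or heavily diluted. Ours is clarified culture supernatant added in a large volume, and clarification leaves everything soluble behind.

That includes 1 µM dexamethasone. We are adding 100 µl of stock to 100 µl of lymphocytes plus any medium on the monocytes, so we have roughly 0.3 to 0.5 µM in the well. Glucocorticoids suppress IL-2 and interferon-gamma transcription at nanomolar to tens of nanomolar concentrations. Dexamethasone is fairly stable in culture, and even a 90% loss during stock production would leave an active dose. Our cells sit in it for 48 hours before concanavalin A, while the controls see none. That could easily give a fivefold fall. Comparable viability and steady reference genes won't expose it, because living T cells can simply stop transcribing these cytokines.

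We also carry over monkey cell material and spent medium. These could shift expression, but at least half the culture medium is fresh, and foreign cell material is as likely to stimulate as to suppress. It is a much weaker candidate for a fivefold drop. The virus could contribute through the monocytes too, although fresh monocytes are relatively poorly permissive, and this design cannot separate its contribution.

So we pursue dexamethasone carryover first. We run uninfected MARC-145 supernatant prepared in the identical medium, alongside fresh medium with matched dexamethasone, and I expect both to reproduce much or all of the suppression. A glucocorticoid receptor antagonist such as mifepristone should relieve it. We then repeat the comparison with steroid-free stock and its matched mock, and attribute to the virus only the suppression that remains.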